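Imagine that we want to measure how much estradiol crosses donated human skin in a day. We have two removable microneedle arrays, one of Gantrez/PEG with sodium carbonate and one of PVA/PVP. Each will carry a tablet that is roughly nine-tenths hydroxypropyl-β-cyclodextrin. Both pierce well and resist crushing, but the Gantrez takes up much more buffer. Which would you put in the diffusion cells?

Many of you will pick the thirstier gel. Yet extra swelling need not move extra drug. And think about what those needles will actually soak in: a concentrated cyclodextrin solution. By tomorrow, the Gantrez tips may stay behind when you peel off the patch. Crushing a dry needle cannot tell you that.

So I would begin with PVA/PVP, which tolerates such tablets better. By weight, you need 15% PVA of 85–124 kDa, 10% PVP of 58 kDa and 1.5% citric acid in water. Cast it, dry it, and give it three hours at 130 °C.

We have little evidence here and no proven mechanism, so try gel and tablet together, in skin, for the whole day. Set up twins with glucose, which resembles cyclodextrin's building blocks but forms no inclusion complexes. Then put needles and unwiped skin under the microscope. Does a speck in a pore line up with a stump? Count the stumps as a percentage of each array's original needles.

If both sugars give breakage, investigate curing, swelling and handling. If only cyclodextrin does, change the gel. Only the survivors get ranked on delivery.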